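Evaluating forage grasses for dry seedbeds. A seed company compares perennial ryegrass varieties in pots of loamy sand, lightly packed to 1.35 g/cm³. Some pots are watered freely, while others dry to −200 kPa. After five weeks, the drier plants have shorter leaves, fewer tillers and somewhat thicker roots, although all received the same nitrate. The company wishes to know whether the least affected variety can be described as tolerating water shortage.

The thicker roots are the telling detail. Lack of water tends to thin roots or leave them unchanged, whereas mechanical impedance thickens them. Despite light packing, this kind of soil can strengthen from roughly 0.3 to 1 MPa on drying, so the best variety may simply tolerate hard ground.

To find out, measure wet and dry resistance with a 2 mm, 30° cone penetrometer. Then impose resistance without drying. Stand sand columns in nutrient solution, keeping the water table 30 cm beneath the surface, and grow each variety with either 17 kg on a 14 cm disc or a foam dummy. These give about 0.75 and 0.2 MPa. In wheat, expect the higher resistance to remove a quarter to a half of the tillers.

Compare stressed-to-control leaf length ratios and variety rankings between columns and pots, since absolute growth can differ greatly. Agreement supports impedance as the cause. The evidence is indirect and limited to young wheat, so ryegrass needs this check. Meanwhile, the company should claim only tolerance of moderate soil drying.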